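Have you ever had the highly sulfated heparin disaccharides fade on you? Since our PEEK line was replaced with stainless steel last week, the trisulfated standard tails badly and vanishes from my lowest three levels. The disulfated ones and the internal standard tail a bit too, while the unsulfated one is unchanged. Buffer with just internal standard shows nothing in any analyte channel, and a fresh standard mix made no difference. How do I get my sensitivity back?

Put the PEEK back. The new steel is almost certainly adsorbing your sulfated disaccharides: binding to its oxide surface increases with sulfation, and the loss hurts the lowest levels most. If the steel was fitted to handle pressure, use PEEK-lined steel or PEEK-sheathed fused silica of the same bore. A poor connection is unlikely, since dead volume would also affect the unsulfated peak.

After the swap, flush to waste with the column disconnected, re-equilibrate, and inject a low and a mid standard. Recovery of the trisulfated peak relative to the unsulfated one confirms the cause.

If tailing persists, metal has probably reached the column. Replace the guard, then wash with about 50 to 100 µM EDTA in a compatible solvent, if the column maker allows it, with the MS disconnected. Rinse thoroughly, because EDTA suppresses ionisation. Failing that, fit a new column, ideally with inert hardware.

If the steel has to stay, try about 5 µM medronic acid in the mobile phase, checking for suppression, and condition with several high-standard injections followed by a blank. Conditioning wears off, so put low QCs throughout the batch.

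Once it is fixed, recalibrate and rerun the samples measured since the change, as their trisulfated content may read low even after internal standard correction.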